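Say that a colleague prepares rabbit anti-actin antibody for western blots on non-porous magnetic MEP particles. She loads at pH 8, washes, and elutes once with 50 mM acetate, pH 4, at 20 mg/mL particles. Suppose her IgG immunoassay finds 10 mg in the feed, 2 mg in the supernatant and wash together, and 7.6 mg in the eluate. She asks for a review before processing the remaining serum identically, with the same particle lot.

Her procedure is sound. Concentrated MEP slurries can give up less than a fifth of their rabbit antibody to 50 mM acetate, and that is when two elutions with 0.5 M are worth the lower purity. Experience differs among labs, so her own figures decide the matter. She bound 8 mg and recovered 7.6 mg, or 95%, measured specifically as antibody at her working concentration. There is no shortfall to correct and nothing more to test. She should process the remaining serum with the same 50 mM buffer.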